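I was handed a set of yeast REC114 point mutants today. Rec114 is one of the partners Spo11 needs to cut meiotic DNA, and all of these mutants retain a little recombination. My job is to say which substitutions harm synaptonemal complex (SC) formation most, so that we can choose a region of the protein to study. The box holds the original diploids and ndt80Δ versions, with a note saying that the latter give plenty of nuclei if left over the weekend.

A quick count from weekend cultures could make a crucial region of Rec114 look dispensable. With weak spo11 alleles, extended arrest can lift SC from a rarity to something seen in nearly all nuclei, probably because breaks keep accumulating. Some alleles barely improve, though, so giving everyone the same weekend would not make the comparison fair. Nor would a normal wild-type control reassure me, as arrest changes its recombination very little.

I don't know that rec114 mutants behave this way. The evidence concerns spo11 under long, cold arrest in one slow background, and the extra breaks are an inference. Still, my mutants also have residual activity, so I will base the ranking on the originals.

First I'll verify that they are isogenic, homozygous, wild type for NDT80 and free of other prophase blocks. I'll fix the temperature in case any are cold sensitive. Each strain gets a pilot time course, and I'll collect it when Red1-positive nuclei and SC are most abundant.

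I'll stain for Red1 and Zip1 together and pick nuclei in the Red1 channel. Red1 vanishes by the first division, so it supplies the stage matching I wanted from arrest. I need at least 100 per sample, however many spreads that takes.

Nuclei with zero or one Zip1 line go down as no SC, because a polycomplex can mimic a line. Two or more lines mean partial SC, and lines throughout mean full SC. I'll report (partial + full) / Red1-positive nuclei and full / (partial + full).

Before recommending a region, I want the same order at the flanking time points and rough agreement with crossovers in unarrested cells at that temperature. I'll measure those physically, since fully viable tetrads can overstate them about twofold in severe mutants.

Afterward, I can run the ndt80Δ versions beside the originals to ask which mutants catch up when given longer.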